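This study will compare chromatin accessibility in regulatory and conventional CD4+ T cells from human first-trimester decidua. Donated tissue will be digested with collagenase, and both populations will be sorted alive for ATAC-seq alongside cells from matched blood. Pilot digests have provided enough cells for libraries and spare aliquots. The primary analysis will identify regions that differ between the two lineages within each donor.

Among live decidual CD4+ T cells, Tregs will provisionally be defined as CD25-high CD26-low, because a CD127-low requirement discards some real Tregs in term decidua. Conventional cells will be CD25-low/intermediate, separated from Tregs by a gap. CD127, PD-1 and TIGIT will not be exclusion criteria. PD-1-high FOXP3-negative cells are probably conventional effectors, and removing them could make activation-associated peaks look lineage-specific. Blood will retain standard CD25/CD127 gating.

These definitions rest on limited evidence from term tissue, and reports from other laboratories are inconsistent. Validation at this gestational stage must therefore precede sequencing. Spare aliquots from several donors will be surface-stained, fixed, and stained for FOXP3 and Helios. For both CD26-based and CD127-based gates, we will calculate purity (gated double-positive cells divided by all gated cells) and recovery (gated double-positive cells divided by all double-positive CD4+ cells). Both measures will determine the final gates.

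Both sorted fractions will be restained. Treg libraries will be interpreted as enriched populations, with measured purity reported for each donor.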